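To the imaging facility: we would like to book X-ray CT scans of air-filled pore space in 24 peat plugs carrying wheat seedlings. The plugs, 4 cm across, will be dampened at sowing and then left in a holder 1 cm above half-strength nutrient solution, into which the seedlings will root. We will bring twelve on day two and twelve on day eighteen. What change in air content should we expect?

Thank you for the details. Between your two dates, a set of roughly parallel strands will come to join each porous sample to free liquid. Strands like these are pulled into contact when wet, and water rises in the slender channels that result. A channel half a millimetre in radius can raise it roughly three centimetres.

Wheat puts down several long roots, and they need lift water only one centimetre. So although unwatered plugs might be expected to gain air steadily, some of yours may lose it. You could then mistake water-filled pores for peat that has collapsed or been packed with roots.

In suspended chrysanthemum pots, it can take only three roots clinging across a 1–2 cm gap to keep water above 70% of the volume, leaving little air, while pots not yet connected can fall below 30%. We suspect that your older plugs will likewise include very wet ones, but cannot promise that for wheat or say how many.

Please photograph the roots before taking plugs from the holder, because withdrawal can make bundles that weren't there. Label each as not reaching the solution, separate or continuously bundled. Weigh it at once, wrap it for transport, and oven-dry it after scanning to obtain its water content. We will report air space by label. If wicking is at work, the bundled plugs should have the most water and the least air.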